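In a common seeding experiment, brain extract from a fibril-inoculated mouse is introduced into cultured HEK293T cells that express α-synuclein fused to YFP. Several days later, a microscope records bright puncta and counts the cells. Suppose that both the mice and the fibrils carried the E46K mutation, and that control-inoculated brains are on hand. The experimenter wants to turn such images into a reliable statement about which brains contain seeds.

A punctum appears when a seed enters a cell and recruits enough reporter to become visible. Recruitment requires a reporter that can adopt the seed's fold. Meanwhile, each cell division shares the aggregates between two daughters.

In a simple model, aggregate mass grows at rate k and cells double in time T. Aggregate per cell then follows A(t) = A(0) × exp[(k − ln 2/T) × t]. With daily division, it rises only if k exceeds about 0.7 per day. In neurons the division term disappears, so much slower aggregates can accumulate. A brain can thus be rich in seeds that never register on a perfectly matched reporter. This account has not been directly tested, but it suggests a procedure that can be checked at the bench.

1. The reporter needs both fit and speed. For these brains, use full-length E46K,A53T α-synuclein–YFP, with E46K for compatibility and A53T to raise k. This choice matters most.

2. Fit depends on the seed, so the choice is not universal. E46K blocks multiple system atrophy seeds, which need wild-type or A53T reporters. For unknown seeds, screen several variants, including the matching one with and without A53T.

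3. Seeds can change in an animal, so validate the candidates on brain known by other means to contain aggregates.

4. Total signal depends on cell number, so divide aggregate fluorescence by cell count at about day four. Each reporter has its own background, so compare it with itself on control-inoculated brain, and retain the best discriminator.

5. A blank well could mean either absent seeds or poor propagation. Stain for phosphorylated α-synuclein and blot for insoluble total α-synuclein. Aggregates in the tissue implicate the reporter, although seeds can exist without stained inclusions.

6. A bright well could reflect the original injection. Confirm that injected mass × fraction of brain loaded ÷ well volume is far below the lowest concentration detected in a fibril titration.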